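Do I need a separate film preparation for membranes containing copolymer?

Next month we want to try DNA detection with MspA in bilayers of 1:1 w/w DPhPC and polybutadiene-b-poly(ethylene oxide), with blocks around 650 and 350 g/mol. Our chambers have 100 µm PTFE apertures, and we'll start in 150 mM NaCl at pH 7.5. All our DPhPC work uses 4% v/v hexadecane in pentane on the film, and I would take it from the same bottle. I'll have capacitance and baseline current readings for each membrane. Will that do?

Yes, use the same bottle. Your pretreatment seals both pure DPhPC and this hybrid well enough for single-pore recording.

The people who need to change are those who treat their films with 1:1 hexadecane/silicone oil at 2% v/v in pentane. That works for the lipid but leaves the hybrid leaky. It isn't settled whether silicone does the harm or the mixture just contains too little hexadecane. Your solution has no silicone and has the full 4% hexadecane, so you are covered on both counts. Your polymer, ratio, aperture and buffer also match the conditions where it is known to work.

Carry on with your normal routine:

1. Assemble a clean chamber and film, as you would for DPhPC.
2. Dissolve equal weights of lipid and copolymer in pentane, to a total of 5 mg/mL.
3. Touch one drop of your hexadecane solution to the aperture, and give the pentane about two minutes to evaporate.
4. Add buffer and form the bilayer in your usual way, with the blend in place of the lipid.
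5. Apply 100 mV before any protein is present. A useful target is less than 10 pA, which corresponds to 0.1 nS.
6. Confirm that the capacitance fits a bilayer. Low current alone could mean that oil is blocking the hole.
7. Add MspA, wait for a single insertion, and record the open-pore current before introducing DNA.

Any preparation produces the occasional bad membrane. If yours leak, try again with a new film and a cleaned chamber, and make a DPhPC membrane alongside as a control for the setup.

You don't need to buy another oil or compare pretreatments before starting. Make up the blend and prepare the films exactly as you do now.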